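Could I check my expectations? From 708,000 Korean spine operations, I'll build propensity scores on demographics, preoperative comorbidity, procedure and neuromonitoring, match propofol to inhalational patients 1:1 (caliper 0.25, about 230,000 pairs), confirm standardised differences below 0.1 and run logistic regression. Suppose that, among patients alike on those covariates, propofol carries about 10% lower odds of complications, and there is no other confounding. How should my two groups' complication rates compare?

Your propofol group should have a modestly lower complication rate, with an odds ratio near 0.90. If 10% of inhalational patients have a complication, expect about 9.1% with propofol. If it's 5%, expect about 4.5%.

Matching gives the groups similar covariate distributions, and you've assumed no other confounding, so the anaesthetic's effect is what remains. I do wonder whether the 10% carries over exactly, since an odds ratio among otherwise alike patients shrinks towards 1 when averaged over people with different baseline risks. But with a small effect and a fairly uncommon outcome, that might turn 0.90 into roughly 0.91, which leaves the picture unchanged. Including the covariates in your regression should recover about 0.90 and also handle the small imbalances left after matching.

Would chance hide it? At a 5% baseline, 230,000 pairs give roughly 11,500 versus 10,400 events, and a 95% confidence interval of about 0.88 to 0.92. So you should see the difference clearly, at around one fewer complication per 200 patients.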